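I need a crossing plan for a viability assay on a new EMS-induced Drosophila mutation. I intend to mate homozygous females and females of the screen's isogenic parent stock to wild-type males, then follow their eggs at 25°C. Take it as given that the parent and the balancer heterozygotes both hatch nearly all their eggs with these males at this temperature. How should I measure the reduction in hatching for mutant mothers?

The usual approach is to subtract the mutant's hatch rate from the parent's, and its flaw is that a parent can hatch poorly itself. One Zuker bw; st stock hatches about half its eggs, while partly outcrossed mutant/TM6 mothers exceed four-fifths. The size of a deficit then depends on the control, and it becomes worthwhile to stage embryos with and without the eggs that have not completed cycle 1.

Your parent hatches nearly everything under the very conditions you will use, and the heterozygotes agree with it. There is no baseline loss to distort the comparison.

Set up the mutant and parental crosses side by side with the same wild-type stock, keeping the heterozygotes as an inexpensive companion. Collect 300 to 400 eggs per genotype over several collections, and score them after 48 hours at 25°C. Divide hatched eggs by total eggs for each genotype, keeping every egg in the denominator. You need no staging for this question, so report the parent's percentage minus the mutant's, with a confidence interval.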